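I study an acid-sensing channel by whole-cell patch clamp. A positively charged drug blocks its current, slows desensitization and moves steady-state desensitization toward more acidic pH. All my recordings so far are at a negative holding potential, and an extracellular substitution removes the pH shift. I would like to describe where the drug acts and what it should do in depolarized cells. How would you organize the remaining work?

Above all, test each effect across voltage separately. Assigning block to the pore and all gating changes to an external site can fail badly. With amiloride on ASIC3, the steady-state shift nearly vanishes at positive voltage while other gating effects remain, so assuming a constant shift overestimates it about fivefold. The blocker may obstruct desensitization from the outer pore until depolarization expels it. Scarce openings during conditioning do not exclude this, since amiloride appears to bind nonconducting channels too.

1. Collect control and drug curves at −70 and +50 mV. For ASIC3, start at pH 8, condition for 20 seconds and test at pH 6, with drug present only during conditioning. Adapt these values to your channel, and confirm equilibration with longer conditioning.

2. At positive voltage, be ready to resolve a shift near 0.1 units. Space points 0.05–0.1 units apart around the control midpoint, retaining acidic points in case the shift survives.

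3. Use the same pipette solution and calcium throughout, and interleave controls. Low calcium can enlarge the shift severalfold.

4. Fit normalized responses to 1/[1 + 10^(n(pH50 − pH))], letting n vary because the drug may flatten the curve. Compare control-minus-drug pH50 between voltages.

5. At each voltage, also measure fractional block, the desensitization time constant and the pH 7/pH 6 current ratio, which roughly cancels block. Voltage dependence suggests action within the membrane field, and independence suggests action outside it.

6. Examine your mutant without drug. A displaced midpoint means it may have altered gating rather than binding. A pore mutant with a normal baseline is more informative. In ASIC3, G445C serves this purpose, though it needs wild-type coexpression.

Agreement between voltage and mutation supports a pore contribution without proving the site or excluding others. The evidence behind this expectation is narrow, so let your own curves decide, and add intermediate voltages if possible.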